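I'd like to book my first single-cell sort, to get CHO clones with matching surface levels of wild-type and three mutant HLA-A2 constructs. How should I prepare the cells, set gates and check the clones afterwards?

Sort all four lines in one session through the same narrow gate, booking about two hours.

1. Harvest 2 to 5 million subconfluent cells each with Accutase, plus parental controls.
2. Stain with saturating, azide-free BB7.2 for 30 minutes on ice. Use W6/32 if your mutations could affect its epitope.
3. Wash, filter and bring in PBS with 2% serum, 1 mM EDTA and viability dye.
4. Gate live singlets, then an expression window all four share.
5. Using a 100 µm nozzle and single-cell mode, fill two 96-well plates per construct, preloaded with 150 µL medium per well.
6. Mark single colonies within a week, then expand and stain 12 to 24 each together.

Freeze three clones per construct matching within about 20%, rechecking after several passages. Collect bulk-sorted backups too.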